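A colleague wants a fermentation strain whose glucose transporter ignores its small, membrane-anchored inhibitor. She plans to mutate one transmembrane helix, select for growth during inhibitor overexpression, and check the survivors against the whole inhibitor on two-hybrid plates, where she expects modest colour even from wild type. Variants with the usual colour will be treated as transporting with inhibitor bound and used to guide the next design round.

That last inference is unsafe. With *Bacillus* YneA and FtsW, the full-length assay somehow misses helix substitutions that weaken binding and remove visible recruitment, while YneA's transmembrane segment alone exposes them. A transporter could be misread similarly. She should first image tagged inhibitor with an independently marked transporter in equally induced parent and variants, blotting for intact, comparable fusion. If a stable inhibitor fragment localizes unaided, she should repeat the plates with it, beside full-length and negative controls. Where recruitment and fragment binding both drop, she should base the next round on disrupting that contact.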